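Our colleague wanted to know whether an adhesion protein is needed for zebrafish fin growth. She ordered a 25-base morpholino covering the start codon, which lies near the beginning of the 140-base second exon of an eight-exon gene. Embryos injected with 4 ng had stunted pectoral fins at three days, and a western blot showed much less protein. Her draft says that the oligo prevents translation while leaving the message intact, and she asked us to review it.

The blot cannot show that the message is intact. A morpholino bound within an internal exon can cause that exon to be skipped, even when it covers the start codon, and this would also deplete the protein.

She should first confirm the target's genomic position. If it crosses an exon boundary, intron retention is a concern too, since about 12 consecutive paired bases can suffice, although that evidence is thin.

The main missing experiment is RT-PCR at 4 ng, with primers in exons 1 and 3. Skipping shortens the product by 140 bases, whereas retention adds the intron's length. Long introns need an additional intronic primer. A larger band counts only if it survives DNase, requires reverse transcriptase and is enriched over control-injected siblings. She should sequence abnormal products, look for premature stops, and quantify normal message against a reference transcript, because aberrant RNA may decay.

Splicing may prove normal. Either way, she should reproduce the fin defect with a non-overlapping morpholino and examine splicing of close paralogues.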